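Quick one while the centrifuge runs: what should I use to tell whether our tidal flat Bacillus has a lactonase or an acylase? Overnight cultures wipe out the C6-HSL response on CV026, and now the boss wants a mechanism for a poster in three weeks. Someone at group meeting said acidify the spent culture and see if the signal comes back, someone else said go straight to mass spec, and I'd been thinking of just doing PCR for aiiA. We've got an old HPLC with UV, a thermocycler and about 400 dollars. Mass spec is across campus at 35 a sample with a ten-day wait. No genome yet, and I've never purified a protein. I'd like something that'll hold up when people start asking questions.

Use the acidification test, backed up by your HPLC. Acid recloses the ring opened by a lactonase but can't undo acylase cleavage. Lactonase is the likely answer for Bacillus, though aiiA PCR would only show that the gene is present.

Incubate washed cells with 100 micromolar C6-HSL in 50 mM phosphate at pH 6.5, sampling at 0, 2, 6 and 24 hours. Run three independent cultures, plus no-cell and boiled-cell controls. Check the final pH, because overnight cultures can turn alkaline enough to open the ring without an enzyme, and people will ask.

Spin and split each sample. Take half to pH 2 with HCl overnight at room temperature and freeze the rest. Extract both with ethyl acetate, dry, and redissolve for CV026 and HPLC. A C18 column with about 30% acetonitrile, read at 205 to 210 nm, is a good start. Include NaOH-hydrolysed AHL to prove that reclosure works.

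Substantial recovery means lactonase. Trust the earliest depleted sample, since cells may consume the opened product. No recovery leaves acylase possible but unproven.

Send four samples for mass spec in week one: time zero, no-cell, digested and acidified. That costs 140 dollars, and a product 18 mass units heavier that reverts with acid makes a convincing poster figure.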